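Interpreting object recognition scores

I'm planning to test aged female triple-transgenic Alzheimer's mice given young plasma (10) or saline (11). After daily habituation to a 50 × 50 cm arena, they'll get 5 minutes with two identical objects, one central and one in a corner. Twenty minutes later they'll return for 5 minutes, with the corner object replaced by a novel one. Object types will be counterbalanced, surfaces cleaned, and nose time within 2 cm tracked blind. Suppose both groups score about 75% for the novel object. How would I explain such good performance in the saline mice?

Your score begins with where the mouse chooses to go, so let's follow it from there. In an open arena, mice stay near walls and rest in corners, and aged triple-transgenic females are often anxious about the centre. Habituation softens that tendency but rarely removes it. At test, your novel object is always in the corner and the familiar one is always central, so novelty and shelter pull in the same direction.

Next, position becomes nose time. The 2 cm zone collects real investigation, but around the corner object it also collects passing, grooming and resting. Meanwhile, any interest in the central object that is outweighed by fear of open space never gets recorded. Finally, the ratio discards total time, so 15 seconds in the corner and 5 in the centre becomes 75%. That threefold bias is quite plausible with no memory at all. Counterbalancing object types, cleaning and blinding leave it intact.

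Could the saline mice really remember? Some retention over 20 minutes is possible, but 75% would be strong performance even for healthy young mice.

The likeliest explanation is therefore corner preference, and the matching scores would say little about plasma. You can check this in the first session, when the objects are identical: if the corner already attracts about 75%, novelty has added nothing detectable. Since you haven't started, place both objects symmetrically, equally far from the walls, counterbalance which is replaced, and count only investigation directed at the object.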